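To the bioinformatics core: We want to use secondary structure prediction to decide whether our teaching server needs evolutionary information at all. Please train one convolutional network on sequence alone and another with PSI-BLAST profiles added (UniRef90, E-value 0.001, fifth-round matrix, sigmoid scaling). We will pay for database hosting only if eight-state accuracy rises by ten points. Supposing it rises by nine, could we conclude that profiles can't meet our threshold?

Reply: Your design lets the last stage of an expanding search stand for everything that the search can offer. When each pass uses its catch to reach further, the resulting summary gains breadth, but may say less about the item you began with.

By round 5, a profile can include remote relatives whose helices and strands differ from the query's, which probably dilutes the useful signal. The sequence-only network suffers no such handicap. Your measured gain could therefore be too small, and you might reject hosting that would have met your requirement. Nine points would show only that this particular recipe falls short.

For secondary structure, early profiles can beat late ones. Rounds 1 and 2 stacked can be nearly two points better than round 3, and two or three better than round 5, enough to reverse your decision. Other labs' results are mixed, so we should measure this on your chains.

We suggest adding a third network, fed both early 20-column log-odds blocks alongside the one-hot sequence. Running with `-save_each_pssm` supplies them without another search. Leave the scores raw at first, since the sigmoid flattens strong values and may cost a little accuracy. Compare rounds and scaling on validation data with several seeds, then apply your ten-point rule to the winner, once, on test chains below 25% identity to all training and validation chains.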